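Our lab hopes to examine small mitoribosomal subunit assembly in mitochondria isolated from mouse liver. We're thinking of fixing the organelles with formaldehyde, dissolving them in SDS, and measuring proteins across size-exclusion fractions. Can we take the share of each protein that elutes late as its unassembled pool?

Late elution alone won't tell you that. In human U2OS cells fixed with 6% formaldehyde for 30 minutes, 28S proteins run only as monomers in SDS, yet the subunit resolves well natively. Isolated liver mitochondria need their own check.

Begin with native extraction and size exclusion, and confirm that the 28S proteins co-elute at high mass. If you need fixation, first immunoblot fixed and unfixed SDS lysates for a 28S protein, leaving the crosslinks unreversed. Unless fixation moves it to high mass, stay with the native preparation.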